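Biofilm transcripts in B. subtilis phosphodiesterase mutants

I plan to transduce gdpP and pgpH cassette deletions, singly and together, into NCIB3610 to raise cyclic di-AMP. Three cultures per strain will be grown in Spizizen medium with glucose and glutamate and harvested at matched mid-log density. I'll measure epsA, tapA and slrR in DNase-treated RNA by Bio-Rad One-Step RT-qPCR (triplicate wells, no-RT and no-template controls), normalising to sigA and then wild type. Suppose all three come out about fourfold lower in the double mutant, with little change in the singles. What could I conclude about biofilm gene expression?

If I imagine this result being wrong despite clean no-RT and no-template wells, I land first on normalisation, because all three targets share one denominator. A fourfold rise in sigA, or an RNA quality difference that spared sigA, would lower them together. But differences in input and general reverse transcription efficiency largely cancel within each sample. I would need a selective shift of about two cycles, repeated across three cultures and absent from both singles. That is a lot for sigA in cells harvested at matched mid-log density in the same medium. Similar raw sigA Cq values at equal RNA input would make this less likely still.

Working further back, I reach the strains. Cassette polarity or linked donor DNA should also affect the corresponding single mutant, so neither readily explains a change confined to the double. High cyclic di-AMP can select suppressors, which the PCR controls cannot see. However, the most obvious ones reduce synthesis of the nucleotide and would tend to erase the phenotype. I would start from fresh, independent transductants, but I don't think suppression is the likely source of this pattern.

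The pattern also makes biological sense. GdpP and PgpH both degrade cyclic di-AMP, so either can partly cover for the other, and epsA, tapA and slrR are all repressed by SinR, so I would expect them to move together.

I would conclude that losing both phosphodiesterases lowers these biofilm transcripts about fourfold under these growth conditions, while either enzyme alone is largely sufficient to maintain them. That is consistent with accumulated cyclic di-AMP dampening the matrix programme, although the nucleotide level and SinR's involvement have not been measured. Since this is a population average, it could reflect fewer matrix-expressing cells or less expression per cell.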